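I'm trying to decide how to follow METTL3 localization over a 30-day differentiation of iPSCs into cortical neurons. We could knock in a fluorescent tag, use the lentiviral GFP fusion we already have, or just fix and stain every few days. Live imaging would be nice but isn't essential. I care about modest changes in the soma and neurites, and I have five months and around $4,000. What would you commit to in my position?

I'd fix and stain. A validated knock-in could consume three months and most of your money, while lentiviral overexpression and silencing could swamp modest changes.

Spend the first month validating two antibodies against different regions in your cells, using knockdown for specificity and an NLS-mutant version of your GFP fusion to confirm that they detect cytoplasmic protein. Start with Proteintech 15073-1-AP, which stains both pools. Avoid Abcam ab195352 for this staining, since it largely misses cytoplasmic METTL3 despite passing knockdown checks.

Then run three staggered differentiations, fixing every five days in 4% PFA for 15 minutes. Stain each series together with DAPI and beta-III tubulin or MAP2, and measure nucleus, soma and neurites separately, with a longer exposure for neurites.

Allow roughly $2,200 for culture, $1,200 for antibodies and controls, and $600 for imaging. Save live GFP imaging for a short follow-up if timing proves interesting.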